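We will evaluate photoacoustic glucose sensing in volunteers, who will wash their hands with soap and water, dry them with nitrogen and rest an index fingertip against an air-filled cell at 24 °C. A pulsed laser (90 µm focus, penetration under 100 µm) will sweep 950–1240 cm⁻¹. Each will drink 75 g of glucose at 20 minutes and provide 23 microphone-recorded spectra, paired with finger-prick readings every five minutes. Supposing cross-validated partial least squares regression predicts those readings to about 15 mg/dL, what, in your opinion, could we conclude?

Let's sketch where the light goes. Glucose absorbs in this band, but fingertip stratum corneum is commonly well over 100 µm thick. We are therefore probably sampling mostly dead, keratinised tissue and sweat ducts, with little of the interstitial fluid that follows blood glucose.

What else changes over two hours? Skin pressed against a cell hydrates, sweats and shifts its contact. Sweat lactate absorbs in this same region, and moisture alters the acoustic response. Washing only resets the starting condition, and these changes could easily exceed the small glucose signal.

Meanwhile, one drink gives us one smooth glucose curve. With 23 spectra and many wavenumbers, the regression can combine drifting components to reproduce it. If we hold out single spectra, their neighbours remain in training. Where glucose moves roughly 5 to 15 mg/dL between readings, interpolation alone could match our error.

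We could conclude that the spectra track something correlated with glucose during the session, but 15 mg/dL would not demonstrate glucose sensing. We should compare against a time-only model, run water-drink sessions, vary the drink's timing, and test a frozen calibration on new days and volunteers. Success there, with glucose-like features near 1035 and 1080 cm⁻¹, would support the claim.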